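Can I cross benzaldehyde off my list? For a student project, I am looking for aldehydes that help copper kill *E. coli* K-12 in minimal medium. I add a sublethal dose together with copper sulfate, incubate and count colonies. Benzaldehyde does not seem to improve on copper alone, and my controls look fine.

Test pretreatment first, because timing can reverse an aldehyde's effect. In *M. tuberculosis*, para-hydroxybenzaldehyde sensitizes when given a day before copper, while methylglyoxal sensitizes when given with it. Each appears protective on the other schedule. That evidence is narrow and may not transfer to *E. coli*, so run 24-hour pretreatment and simultaneous addition side by side, each with time-matched controls. For each, calculate log10(combination / aldehyde only) − log10(copper only / untreated). A repeatably negative value means sensitization on that schedule. Drop the compound only if neither schedule shows it.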